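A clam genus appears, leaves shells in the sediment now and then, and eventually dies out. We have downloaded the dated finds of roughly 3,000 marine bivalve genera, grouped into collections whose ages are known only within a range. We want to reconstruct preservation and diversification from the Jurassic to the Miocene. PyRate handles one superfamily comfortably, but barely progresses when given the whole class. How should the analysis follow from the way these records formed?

Suppose finds accumulate as a Poisson process at rate q. A genus originating at age s and dying at age e then leaves q(s − e) finds on average. Lower q permits longer unseen extensions beyond its first and last fossils, so rates and endpoints must be estimated together.

With N genera there are up to 2N unknown endpoints. Metropolis-Hastings proposes and tests changes to these, which becomes slow. Gibbs sampling draws them from their conditional distributions.

Adding -mG gives each genus a Gamma-distributed multiplier g, making its expected count gq(s − e). This is biologically sensible, but the richer model probably mixes poorly under Gibbs sampling. A chain can linger in one region, with a flat trace and high effective sample size, while another settles on very different preservation rates. The frequency, size and direction of this error are not established, so no correction can be derived. **We therefore omit -mG**, which brings the two samplers into almost exact agreement.

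The remaining steps follow from the data.

1. Truncation creates artificial endpoints, so include finds beyond both interval boundaries.
2. Dates belong to collections, so generate ten replicates with one random age per collection.
3. Preservation may change over time, so choose its model with -PPmodeltest, using stage boundaries for shifts, or series for very long records. Estimate the separate gamma prior's rate with -pP 1.5 0.
4. Successive draws are correlated, so run 10 million Gibbs iterations, discard 10% and continue until all effective sample sizes exceed 200.
5. Replicate spread contains both dating uncertainty and sampler failure, so compare preservation curves in every bin before pooling. Investigate large gaps with independent chains on identical ages.
6. Both samplers should estimate the same quantities, so check one superfamily's rates and times against the one-to-one line.
7. Gibbs sampling blurs diversification, so send each replicate's mean endpoints through -ginput to LiteRate. Begin with 200 million iterations, verify convergence and pool after burn-in.

We have assumed g = 1 and must say so. If that matters, examine subsets using Metropolis-Hastings with -mG.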